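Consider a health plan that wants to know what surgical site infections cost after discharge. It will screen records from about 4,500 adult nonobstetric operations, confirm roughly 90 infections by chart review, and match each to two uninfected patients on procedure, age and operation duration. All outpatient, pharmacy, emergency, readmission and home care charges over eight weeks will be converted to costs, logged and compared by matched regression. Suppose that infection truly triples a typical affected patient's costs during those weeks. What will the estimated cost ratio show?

Let's ask what regression on logged costs relies on. It suits positive, right-skewed amounts on which an exposure acts multiplicatively, and exponentiating its coefficient gives a ratio of geometric means. Our question concerns a tripling for a typical patient, so that is the right scale.

The first property to check is that costs are positive. In a general insured population, many people spend nothing over eight weeks, and dropping them or adding a dollar before logging can badly distort the ratio. Here everyone has just had surgery, and we count prescriptions, visits and home care as well as hospital use. Even if routine follow-up is bundled into the surgical fee, nearly everyone should have some charge. Zeros in even 5% of controls would matter under a log-plus-one rule, so we count them, but we expect few with capture this broad.

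Next we need comparable groups. Matching on procedure, age and duration removes major sources of background cost. Leftover differences in illness, or screening that favours expensive infections, could raise the ratio somewhat, but they would have to be strong to rival a tripling. Missed infections hardly contaminate the controls when infection affects only a few percent of patients.

Now we can size the noise. If log costs have a residual standard deviation of roughly 1.2, then 90 cases and 180 controls give a standard error near 0.15. The effect we are seeking is the natural log of three, or 1.1, about seven times larger.

We should therefore expect a cost ratio near three, clearly above one, with a rough 95% interval of 2.2 to 4.1. That describes the typical patient's costs after discharge. For the plan's total budget, we would also calculate the arithmetic mean difference in dollars, which gives costly readmissions their full weight.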